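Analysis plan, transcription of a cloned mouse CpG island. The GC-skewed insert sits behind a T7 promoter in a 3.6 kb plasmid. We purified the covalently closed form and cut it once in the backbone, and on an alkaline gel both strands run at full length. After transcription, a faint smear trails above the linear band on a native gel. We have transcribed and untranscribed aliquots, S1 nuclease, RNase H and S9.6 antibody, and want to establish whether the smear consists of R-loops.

The standard test is to treat with RNase H and look for loss of both the smear and S1 sensitivity. That reading can fail when an R-loop starts at a nontemplate nick, because the freed strand can fold on itself and leave the template bare once the RNA goes. Our alkaline gel shows continuous strands, so the duplex should close, and we will proceed as usual. We will digest both aliquots with neither enzyme, each alone, and both. We will assign R-loops if RNase H removes the transcription-dependent smear, S1 sensitivity and S9.6 supershift.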